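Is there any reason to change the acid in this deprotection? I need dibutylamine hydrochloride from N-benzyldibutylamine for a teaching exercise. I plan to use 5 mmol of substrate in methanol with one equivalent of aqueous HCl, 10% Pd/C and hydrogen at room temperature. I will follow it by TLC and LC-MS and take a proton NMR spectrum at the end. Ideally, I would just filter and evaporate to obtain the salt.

Your conditions are suitable. The case where HCl causes trouble is the Pd/C hydrogenation of 7′-nitronaltrindole, which gives a monochlorinated byproduct of the amine and is better done with Raney nickel and hydrazine. How that happens is unsettled. One proposal involves substitution on a phenol ring, and the other involves chloride capture by way of the hydroxylamine formed from an aromatic nitro group. You have a simple benzyl alkylamine with neither a phenol nor a nitro group, so neither route is available.

Run it in the normal way.

1. In a hood, put the Pd/C in a nitrogen-flushed flask. About a tenth of the substrate's weight is a reasonable starting amount. Use water-wet catalyst, since dry Pd/C can ignite methanol vapor.
2. Dissolve your 5 mmol of amine in roughly 25 mL of methanol, add the equivalent of HCl, and transfer the solution to the flask under nitrogen.
3. Replace the nitrogen with hydrogen and stir vigorously at room temperature. A balloon may be enough. If the reaction is slow, use moderate pressure in a vessel rated for it.
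4. Follow the disappearance of starting material. Basify your TLC samples and use a stain, because the product will not show under the UV lamp. In positive-ion LC-MS, expect m/z 220 to give way to m/z 130.
5. When it is complete, purge with nitrogen, filter through Celite and rinse with methanol. Keep the spent catalyst wet and put it in its designated waste container.
6. Evaporate the methanol, water and the toluene formed in the reaction, then dry the salt under vacuum.
7. Confirm by NMR that the aromatic and benzylic signals are gone, and weigh the product.

The acid is useful here, as it holds the amine as a nonvolatile salt during evaporation and gives you the form you want directly. Keep the HCl and go ahead.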